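A hasty observer of macaque cortex would call every neuron stained by the antibody SMI-32 pyramidal. Yet it also stains some large multipolar cells, probably interneurons. A receptor confined to interneurons can thus be wrongly assigned to pyramidal cells, even with flawless staining controls.

An immunologist might likewise remove T cells from rat spleen with anti-CD4, as one would in mice. Most rat marginal zone B cells also carry CD4, so many would probably be discarded too. In each case, a marker reaches more kinds of cell than its reputation suggests.

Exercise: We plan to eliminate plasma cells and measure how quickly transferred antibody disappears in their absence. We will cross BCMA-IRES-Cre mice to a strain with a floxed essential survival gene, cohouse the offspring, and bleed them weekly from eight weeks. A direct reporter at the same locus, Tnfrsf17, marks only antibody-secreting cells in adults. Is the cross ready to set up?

Solution: One marker determines what is removed throughout life, but its selectivity was shown only in adults. Populations missing from such a survey can share the marker and suffer the treatment. Embryonic cells here correspond to the rat's B cells, and their loss would be misattributed, like the macaque receptor. We might obtain no mutant pups, or blame body-wide defects on missing plasma cells. An extra stain can correct a classification, but cannot undo a deletion.

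The cross should wait. Tnfrsf17 is transcribed briefly in 4- to 8-cell embryos, and constitutive BCMA-Cre labels the entire animal, probably as a result. Adult reporter fluorescence cannot reveal this. Treat the floxed gene as potentially lost everywhere, and consider adult-induced CreERT2 with uninduced controls. For any replacement driver, inspect separate stages from oocyte through early post-implantation. Then compare blood and non-lymphoid tissue in the first reporter litter with Cre-negative littermates before expanding.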